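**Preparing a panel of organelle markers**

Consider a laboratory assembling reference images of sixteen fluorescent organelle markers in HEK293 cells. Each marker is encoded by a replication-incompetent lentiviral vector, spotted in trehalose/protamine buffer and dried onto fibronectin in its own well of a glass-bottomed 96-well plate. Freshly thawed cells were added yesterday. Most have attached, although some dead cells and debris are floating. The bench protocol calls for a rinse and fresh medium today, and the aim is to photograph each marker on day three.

Rinse and feed the cells as the protocol directs, using a fresh tip for every well. Draw off the old medium from the edge, run warm medium gently down the wall, remove it, and refill with complete medium. HEK293 cells lift easily, so avoid aiming the stream at them or letting them dry. Return the plate to 37 °C and 5% CO₂.

A different rule applies when many vectors are dried on neighbouring islands under one shared pool of medium. There, limited observations suggest that rinsing just before or after seeding increases cross-contamination, perhaps because the flow carries vector or weakly attached cells between islands. Such arrays are seeded unrinsed and incubated in their seeding medium.

In this plate, however, each vector has its own well. Anything the rinse dislodges stays within the walls or leaves in the pipette, and cannot be swept onto another marker's cells. Omitting the rinse would gain no purity and would leave debris in the images. On day three, photograph the wells and confirm that each shows its expected localisation.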